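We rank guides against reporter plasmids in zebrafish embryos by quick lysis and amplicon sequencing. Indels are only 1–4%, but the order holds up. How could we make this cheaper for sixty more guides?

I'd keep the assay and put all sixty guides into one barcoded sequencing run. Indels of 1–4% are plausible in whole-embryo lysate, where unedited cytoplasmic plasmid probably dominates, and your ranking is what matters.

- Add inline barcodes to the PCR primers and pool the products before one cleanup and library preparation. Tag both ends uniquely, since swapped reads matter at these levels.
- Aim for about 20,000 reads per sample. Sixty guides in triplicate need roughly four million, which suits a small run or a shared lane.
- Cover neighbouring targets with the same 200–250 bp amplicon to save on primers.
- Transcribe guides from oligo templates, or buy small-scale crRNAs in plates with a shared tracrRNA if labour is the bigger cost. Keep to one format.
- Screen once with about ten embryos per guide, then replicate only the top ten to fifteen.

Include your reference guide and a no-guide control each injection day so you can compare batches and subtract background. Keep guides against the same plasmid in separate injections, because one cut can destroy another's target.

Avoid switching to Sanger or T7E1, which cannot resolve these levels. Pelleting nuclei through 1 M sucrose before lysis, with about twice the genomic RNP dose, may lift indels into range for Sanger and TIDE. Check that on your reference guide first, and count the labour, since sixty nuclear preparations could cancel any saving. If you only need the best few, fluorescence or luciferase loss against a co-injected control could be a cheaper first pass, once checked on guides you have already ranked.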